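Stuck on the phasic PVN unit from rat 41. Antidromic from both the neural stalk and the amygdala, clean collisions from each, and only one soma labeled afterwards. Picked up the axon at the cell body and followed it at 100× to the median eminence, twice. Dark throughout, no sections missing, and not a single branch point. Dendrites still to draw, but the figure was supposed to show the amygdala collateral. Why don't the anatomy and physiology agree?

They may agree once the rest is drawn. Phasic firing suggests vasopressin, and these PVN cells can send several axon-like processes from the soma or proximal dendrites, so my best bet is a second axon among my "dendrites." I'll follow every process to its end at 100×, match cut ends across sections and verify origins through focus. I want a long course at even caliber or a terminal arbor, since beading alone isn't enough. Label can vanish at tracts like the internal capsule and reappear, so I'll search beyond them and in the amygdala.

If there isn't one, the next suspect is current spread. Stalk-bound axons arch laterally toward the supraoptic nucleus, and a medial amygdala electrode could excite one there, with perfectly clean collisions. I should plot the tip against the traced axon and look up the threshold. A close tip and a high current would favor spread. Failing that, a fine collateral or second axon could have stayed unfilled despite the dark main axon.

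On the next unit, I'll collide the two evoked spikes against each other. Separate axons should give a collision interval near the sum of the latencies plus the refractory period, whereas two sites on one axon should give roughly their difference plus the refractory period. Mapping threshold against electrode depth will show whether the minimum lies in the amygdala. The fallback is retrograde tracing from the amygdala, with systemic Fluoro-Gold to mark neurosecretory cells.

If a second process turns up, I'll label it "independent axon-like process" and mark connections across gaps as inferred. Otherwise, the figure shows what's filled and reports the amygdala response as physiology only.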